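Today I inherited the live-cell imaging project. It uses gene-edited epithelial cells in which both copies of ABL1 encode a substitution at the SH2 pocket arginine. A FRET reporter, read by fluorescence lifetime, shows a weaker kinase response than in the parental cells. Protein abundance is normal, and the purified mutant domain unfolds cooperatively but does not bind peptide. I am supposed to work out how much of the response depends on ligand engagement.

My first thought was to subtract the mutant trace from the parental one. But active Abl uses its SH2 domain to support the kinase lobe, and the edit might have altered that patch too. The reporter would look the same either way. Editing the native gene avoids overexpression, and the melt shows a fold, but neither tells me about the patch.

I need both domains labelled with ¹⁵N, with backbone assignments, for ¹H-¹⁵N HSQC spectra in the same buffer at equal temperature and concentration. I must leave ligand out so that I see only what the edit does. For every amide I'll compute √[ΔδH² + (0.14 × ΔδN)²], then pick out lost peaks and those roughly two standard deviations beyond the quiet majority. I'll colour these on active Abl, since the autoinhibited form docks differently.

If the colour stays in the pocket, subtraction is defensible. If it spreads to the patch, I can't apportion the response, and I'll look for a cleaner substitution. There is little precedent here, and removing a charge can itself move peaks, so I won't presume that the contact is broken.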